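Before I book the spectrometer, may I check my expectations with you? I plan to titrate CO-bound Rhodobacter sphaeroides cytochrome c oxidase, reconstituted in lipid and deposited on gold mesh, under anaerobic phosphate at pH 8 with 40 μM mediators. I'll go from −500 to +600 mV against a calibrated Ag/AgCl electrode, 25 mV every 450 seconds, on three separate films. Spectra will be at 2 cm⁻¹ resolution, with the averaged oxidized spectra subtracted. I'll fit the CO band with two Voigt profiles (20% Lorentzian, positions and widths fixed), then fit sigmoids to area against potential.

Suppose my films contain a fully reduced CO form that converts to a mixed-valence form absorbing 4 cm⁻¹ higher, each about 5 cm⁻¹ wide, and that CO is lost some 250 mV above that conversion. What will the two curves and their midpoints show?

Let's start with what we detect, which is the stretch of CO bound to ferrous heme a3. Oxidized enzyme has no such band, dissolved CO absorbs far higher, and water contributes only a broad background, so the subtraction leaves our two forms.

Could the fit manufacture their conversion? Bands 5 cm⁻¹ wide and 4 cm⁻¹ apart merge, but the peak moves by most of a linewidth, which is easy to follow at 2 cm⁻¹ resolution. With no conversion, we would see a stationary band that simply fades. Slightly wrong fixed shapes would mix a little of each area into the other, but that mixing is linear. With well-separated transitions, it changes plateau heights while barely moving midpoints. Halfway across our 250 mV gap, roughly 98% is mixed-valence, so we can check both shapes against nearly pure spectra.

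Could the film lag behind the electrode? Even a lag of a whole 450-second step would shift midpoints by only about 25 mV, and a thin, mediated film should do better. A few return steps would check that.

So we expect the fully reduced area to start on a plateau and fall sigmoidally, while the mixed-valence area rises with essentially the same midpoint, levels off, and falls about 250 mV higher. We fit one sigmoid to the first curve and a rising and a falling one to the second. The shared midpoint reports oxidation of heme a, with CuA nearby in potential, while total CO area stays roughly constant. The upper midpoint reports active-site oxidation coupled to CO release, so it depends on CO concentration.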